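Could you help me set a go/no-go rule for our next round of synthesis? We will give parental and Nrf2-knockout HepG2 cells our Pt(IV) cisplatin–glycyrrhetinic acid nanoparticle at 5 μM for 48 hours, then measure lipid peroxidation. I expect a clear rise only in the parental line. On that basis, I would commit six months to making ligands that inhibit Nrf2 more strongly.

That result would not justify the commitment. The knockout can lose this response while still responding to cisplatin, probably because it activates the prodrug more slowly. Labs differ here, so first run vehicle, nanoparticle and free cisplatin together in both lines. At several times, measure total cellular platinum in each, plus intact prodrug and freed ligand by liquid chromatography–mass spectrometry. Do this regardless of glutathione levels, since reduction can depend on protein cysteines. Fund the new ligands only if the response stays absent at comparable active-drug exposure.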